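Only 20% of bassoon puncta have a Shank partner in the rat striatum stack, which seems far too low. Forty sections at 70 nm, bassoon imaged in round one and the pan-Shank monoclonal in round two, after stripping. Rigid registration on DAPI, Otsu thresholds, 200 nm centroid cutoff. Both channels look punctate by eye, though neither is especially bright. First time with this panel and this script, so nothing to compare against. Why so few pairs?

My best bet is misregistration between rounds. Nuclei are coarse landmarks, and stripping can distort sections in ways a rigid fit cannot correct. Bassoon and Shank already sit roughly 100 to 150 nm apart, so your cutoff leaves little room for error.

Plot the displacement from each bassoon punctum to its nearest Shank neighbor in several small patches. An off-center cloud means misalignment. Register each section between rounds with an affine fit, adding gentle elastic correction if the offset varies locally.

If the clouds are centered, check the script. Distances should be in 3D, with the correct pixel size and 70 nm z spacing. Otsu is also unreliable on dim, sparse puncta, so overlay the masks and compare counts. If Shank is undercounted, subtract background, threshold about three standard deviations above noise, and keep puncta spanning two sections. Sweep the cutoff from 200 to 500 nm, using a rotated Shank channel to estimate chance pairing.

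If Shank is still scarce, stripping may have damaged its epitope. Stain a fresh ribbon for both in round one, host species permitting, and add PSD-95 or Homer1. Good pairing there implicates stripping or registration, while pairing only with the added marker means you should replace the Shank antibody. In that case, try a few clones on ribbons from this block, since one can fail in resin where another works. Expect a majority to pair, but not all, since inhibitory and dopaminergic terminals also contain bassoon.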